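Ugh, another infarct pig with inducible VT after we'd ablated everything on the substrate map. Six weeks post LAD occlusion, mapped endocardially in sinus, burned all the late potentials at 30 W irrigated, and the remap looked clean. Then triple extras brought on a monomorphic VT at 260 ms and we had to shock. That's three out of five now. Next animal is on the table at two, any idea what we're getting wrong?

My best bet is that sinus mapping is showing you only part of the circuit. In an LAD infarct, septal channels can activate within the QRS, and others only conduct slowly when stressed, so clearing late potentials leaves them behind.

For two o'clock, induce before ablating and save a 12-lead of each VT. Map the scar and border during RV pacing, with an extrastimulus about 20 to 30 ms above refractoriness. Tag potentials that delay by more than 10 ms or split, along with crowded isochrones. Pace map those sites, and ablate across channels with a good match or a stimulus-to-QRS delay over 40 ms.

The next possibility is incomplete lesions, since stunning and oedema can make a remap look clean. Aim for 10 to 20 g and an impedance fall of at least 10 ohms over about 60 seconds, moving to 35 to 40 W if needed and watching for steam pops. Pace each treated area at 10 mA and 2 ms, and reablate where it captures.

Third, the circuit may be intramural, epicardial or on the RV side of the septum. Suspect this if LV pace maps all match poorly. Map the RV septum today, as it costs little time.

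Finally, triples can induce fast, nonspecific VTs in infarcted pigs. Use the same induction protocol before and after, waiting 30 minutes after the last burn. The same morphology returning means a missed or surviving circuit, while a new one should be scored separately. If you have recordings from the three failures, check them now: an exit beside your lesions favours incomplete ablation, and a remote one favours missed substrate.

Keep pads on and park the multipolar catheter over the likeliest channel before inducing, so that even ten seconds of VT may show diastolic activity. If it remains inducible, stain the sliced heart with TTC and look for surviving muscle beneath the lesions.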